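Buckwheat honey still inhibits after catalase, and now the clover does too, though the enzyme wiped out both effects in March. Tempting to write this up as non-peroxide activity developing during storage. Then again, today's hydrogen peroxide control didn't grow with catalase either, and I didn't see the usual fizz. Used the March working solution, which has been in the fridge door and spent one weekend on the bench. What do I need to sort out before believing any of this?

Your catalase has probably died. The peroxide control should have fizzed and grown, so today's run says nothing about non-peroxide activity.

Put a drop of old and freshly made enzyme into separate portions of fresh 3% peroxide. If only the new one fizzes, bin the March solution. If neither does, check the peroxide with yeast, and buy new catalase if that foams.

Repeat both honeys with and without fresh enzyme, including peroxide, peroxide plus catalase, enzyme-only and sugar-matched controls. Make the solution on the day from now on.

If the control is rescued but the honeys still inhibit, confirm with strips that their peroxide is gone and check pH. Even then, claiming a storage effect needs a direct comparison, ideally with honey frozen in March.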